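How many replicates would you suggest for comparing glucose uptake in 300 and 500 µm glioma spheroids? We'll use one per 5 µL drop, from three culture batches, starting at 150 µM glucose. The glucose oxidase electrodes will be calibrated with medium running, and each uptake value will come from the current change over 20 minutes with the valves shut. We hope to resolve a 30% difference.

Before counting spheroids, notice that shutting the valves turns an open system into a closed one. An instrument that infers a substance from what it is turned into needs the converted material to keep leaving. Otherwise the residue adds a bias, which averaging cannot remove.

Your electrodes respond to hydrogen peroxide made from glucose. In a still drop, enough can remain for the current to barely move while a large spheroid uses over half the glucose. Both sizes could look nearly inactive, and you might declare them alike however many you ran.

Since some setups largely escape this, spend your first drops on finding out. Under your exact conditions, place an enzyme-free hydrogel electrode in each, and leave several without spheroids. Your present analysis is reasonable if enzyme-free current is small beside the glucose signal and the empty drops read properly after evaporation correction.

If peroxide matters, each replicate should become an hours-long trace, modelled with peroxide as a second species. Determine its clearance constant, kP, by shutting the valves on peroxide-only solution. Correct background-subtracted current for evaporation as I·V/V0, fit a·exp(−kP·t) + c·exp(−kt), and subtract the enzyme's rate constant from k. Confirm a few rates by assaying harvested drops, then calculate your sample size from the scatter of those tissue constants within and between batches.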